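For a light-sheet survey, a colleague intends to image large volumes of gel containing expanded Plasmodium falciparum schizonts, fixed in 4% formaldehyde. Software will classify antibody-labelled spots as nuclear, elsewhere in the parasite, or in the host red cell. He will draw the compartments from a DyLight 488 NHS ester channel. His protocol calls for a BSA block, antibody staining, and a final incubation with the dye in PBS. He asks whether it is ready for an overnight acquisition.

What this dye shows in expanded schizonts depends on the liquid it is diluted in. PBS gives prominent protein-dense structures, including rhoptries and the centriolar plaque. With 3% BSA/PBS, the red cell membrane, parasite plasma membrane and nuclear membrane are outlined. These are the three borders his classifier needs, and changing the microscope does not change what has been stained. Masks drawn from the PBS pattern could follow protein density and put spots in the wrong compartment.

The essential revision is to put BSA in with the dye. It is customary to exclude it from NHS ester solutions, but a gel that is merely blocked in BSA still gives the protein-dense pattern.

He should combine 10 µg/mL dye, the secondary antibodies and DAPI in 3% BSA/PBS, and incubate the blocked gel for 2.5 hours in darkness at room temperature. The diluent belongs in the image metadata and should be constant throughout the survey. The rims can serve as borders, though they need not represent labelled lipid. He should drop the final PBS dye incubation and acquire from gels stained this way.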